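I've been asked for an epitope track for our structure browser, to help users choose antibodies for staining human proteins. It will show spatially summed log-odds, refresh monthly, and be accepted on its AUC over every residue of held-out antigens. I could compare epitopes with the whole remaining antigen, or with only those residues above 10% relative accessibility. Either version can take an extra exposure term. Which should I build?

The second option removes a difference between the classes during training, while leaving it in the test. Controlling for a variable helps when I want to explain something. When I want to predict, it discards whatever that variable contributed, and a replacement feature only compensates if it carries the same information.

Here the variable is burial. Epitopes differ strongly from cores in composition, and only weakly from other surface. A filtered table would keep the weak contrast, and at a 10% cutoff I should expect the sum to lose something like 0.08 AUC. I couldn't have deduced whether exposure would make that up, but for these predictors it doesn't entirely, probably because a neighbourhood's composition says something that geometry misses. We could end up rejecting a usable track.

So I'll use the whole remaining antigen, core and all. Residues within 4 Å of the antibody count as epitope, and everything else is background. I'll tune the summing radius within homology-split training folds, expecting about 22 Å, and then add exposure on top of that unfiltered sum for a gain of around 0.01.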